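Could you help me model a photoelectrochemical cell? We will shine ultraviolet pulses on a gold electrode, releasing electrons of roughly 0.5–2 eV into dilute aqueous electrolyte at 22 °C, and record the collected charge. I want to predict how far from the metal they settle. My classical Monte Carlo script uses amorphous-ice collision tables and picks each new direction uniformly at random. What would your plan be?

I would change the elastic input first. Ice values with uniform deflection carry slow electrons farther than radiolysis implies. Multiplying them by a constant can match radiolysis, but leaves a poor fit at high energies and at the low energies you need.

Use liquid-derived elastic mean free paths together with their own angular distributions, which fit better overall. The cross section is σ = 1/(nλ), where λ is the path and n is 33.4 molecules per nm³. Your inelastic tables can stay. Where the tables run out, it is workable to let elastic values climb toward zero energy and put the vibrational peak near 1 eV. That position was fitted to photoinjection, so agreement with those data won't independently validate your model.

Labs differ in what they find, so run both elastic sets yourself, each with and without the assumed process of transient anion capture. Compare against photoinjection distances below 2.5 eV, the radiolysis root-mean-square electron–partner separation of 6.9–8.3 nm at 8.0–14.1 eV, and approximate continuous-slowing-down ranges above several hundred eV. Keep ice if it fits all three. If it overshoots and liquid does better, model your electrode with liquid data.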